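Read hastily, youthful sound emissions from an old mouse's ear suggest that its outer hair cells have survived. Yet at low and middle frequencies, emissions can persist despite extensive cell loss. Possibly the survivors suffice, or distant cells contribute. The general point is that depleting a source need not silence it.

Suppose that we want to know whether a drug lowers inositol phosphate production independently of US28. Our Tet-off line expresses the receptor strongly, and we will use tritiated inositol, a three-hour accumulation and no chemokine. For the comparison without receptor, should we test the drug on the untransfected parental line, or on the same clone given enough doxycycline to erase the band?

The second choice treats scarce as absent, which fails wherever a remnant can drive much of the output. Leaky receptor stands in for the surviving hair cells, and inositol phosphates for the emissions. A perfectly specific drug could lower the signal in those repressed cells, and you would wrongly declare it off-target.

Choose the parental line. Constitutive US28 signalling behaves as though there were a large receptor reserve, probably because very little receptor nearly saturates the pathway. Take away over 90% of the protein and about half the signal remains, while receptor below the blot's detection limit can still signal strongly. Run drug and vehicle on both parental and expressing cells, divide inositol phosphate counts by total incorporated label, and take your background only from the parental cells.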